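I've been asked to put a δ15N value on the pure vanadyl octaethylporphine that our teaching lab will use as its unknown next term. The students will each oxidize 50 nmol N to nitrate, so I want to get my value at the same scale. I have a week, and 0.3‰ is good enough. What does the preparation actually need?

Nearly all the nitrogen in this particular porphyrin ends up as nitrate in 0.05 M K2S2O8 and 0.5 M NaOH, even when it has never seen a UV lamp. Copying the usual irradiation would therefore probably just cost me six hours and a bigger solvent blank.

Still, I want to see that hold at 50 nmol in our tubes. I'll pipette twelve aliquots from one solution and put six under UV for 6 h in dichloromethane. Each six gets its own blanks, handled identically throughout. Then I'll dry the lot under high-purity N2, add oxidant (2.0 g NaOH and 1.35 g recrystallized K2S2O8 per 100 mL) and autoclave them at once. I'll borrow 55 min at 120°C from particle digests as a first try.

With blanks subtracted, I need matching nitrate recovery and δ15N within 0.3‰. A shortfall or an offset without the lamp means it stays. If both match, I'll report the unirradiated mean and leave UV out of the class procedure for this compound and load.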